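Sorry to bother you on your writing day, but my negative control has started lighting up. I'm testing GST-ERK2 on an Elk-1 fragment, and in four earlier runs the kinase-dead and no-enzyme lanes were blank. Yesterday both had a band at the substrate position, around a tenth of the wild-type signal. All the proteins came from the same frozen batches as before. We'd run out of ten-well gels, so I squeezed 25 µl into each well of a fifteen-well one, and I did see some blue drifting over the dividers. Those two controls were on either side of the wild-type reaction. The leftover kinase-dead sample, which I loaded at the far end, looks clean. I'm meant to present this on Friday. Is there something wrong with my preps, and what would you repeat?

Your preps are almost certainly fine. This looks like spillover from the wild-type lane: you saw dye crossing the dividers, both affected controls were its neighbours, and the same kinase-dead sample was clean at the far end. Many fifteen-well mini gels hold only about 15 µl per well.

I'd just repeat the gel to get a clean figure.

1. Use the leftover samples if you have enough of all three. Otherwise, set up one fresh set of reactions from the same batches.

2. Borrow a ten-well gel, or load 10 to 12 µl per well in a fifteen-well one. Rinse the wells and load slowly with gel-loading tips.

3. Put the controls together, separated from the wild type by a lane or two of sample buffer. Load the wild type last and start the run promptly.

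4. Check total protein to show equal Elk-1 loading, and expose about twice as long if you have halved the load.

In the unlikely event that the no-enzyme band survives that spacing, remake the reactions with fresh buffer, ATP and a new substrate aliquot.

For Friday, show the new gel, or one of your four clean runs if time is short. Keep yesterday's in your notebook with a note about the overflow. Your result stands, and you can present it with confidence.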